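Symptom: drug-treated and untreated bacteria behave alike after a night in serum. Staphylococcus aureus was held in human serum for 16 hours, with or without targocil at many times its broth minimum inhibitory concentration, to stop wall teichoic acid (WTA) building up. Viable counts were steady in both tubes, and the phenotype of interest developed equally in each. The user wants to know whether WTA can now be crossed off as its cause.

Likely explanation: WTA may have accumulated in both tubes. In serum it roughly doubles, and its D-alanine roughly triples, without any increase in cell number. The export inhibitor targocil can leave D-alanylated WTA elevated even at 128 µg/ml, for unknown reasons. Neither broth potency nor steady counts show that it worked.

Remedy:

1. Repeat with inhibitors of TarO, the first enzyme of the pathway. Start with tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml, in separate cultures, for the whole incubation. Look for agreement, since tunicamycin can also inhibit peptidoglycan synthesis.
2. Include exponential broth cells and serum-only cells, and use a single serum batch. Plate for viable counts to confirm that each dose is sublethal.
3. Extract WTA from equal numbers of cells. Quantify it by native polyacrylamide electrophoresis with alcian blue staining, and measure D-alanine enzymatically in the same extracts. This is the step that establishes whether a drug worked.
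4. Calculate (inhibitor − broth)/(serum − broth) for both readouts. Zero means the rise was prevented, and one means all of it remains. Unless both values are near zero, adjust the dose or switch inhibitors before going further.
5. Retest the phenotype. If it involves antibiotic killing, challenge all groups in serum, including the broth cells, to match protein binding.
6. Measure peptidoglycan by dry weight or fluorescent D-amino acid incorporation before assigning any effect to WTA, because it also accumulates in serum.

A phenotype that survives a verified block does not require the extra WTA. It may still require the WTA that was there beforehand, so a deletion mutant can give a different answer.

The evidence for these choices is limited to one strain background, one dose per drug and one incubation time. Early-step inhibitors are not necessarily better elsewhere, so repeat the measurements whenever the strain or medium changes.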